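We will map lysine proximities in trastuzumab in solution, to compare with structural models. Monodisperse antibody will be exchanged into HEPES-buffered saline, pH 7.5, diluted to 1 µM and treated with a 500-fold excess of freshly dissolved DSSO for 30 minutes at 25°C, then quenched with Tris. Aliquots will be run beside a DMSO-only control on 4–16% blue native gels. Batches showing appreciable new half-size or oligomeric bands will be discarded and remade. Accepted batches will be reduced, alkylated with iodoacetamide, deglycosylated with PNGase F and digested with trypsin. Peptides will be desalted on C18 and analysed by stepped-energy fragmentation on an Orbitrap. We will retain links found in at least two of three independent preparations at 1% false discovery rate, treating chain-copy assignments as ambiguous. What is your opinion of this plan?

Imagine one trastuzumab molecule as the DSSO arrives. It sits in an amine-free buffer near physiological pH, with its Fab arms moving around the hinge. Dilution to 1 µM will not separate its chains, which are held by disulfides and strong domain contacts. That concentration also makes linking between antibodies much less favourable than linking within one.

Over the next thirty minutes, its lysines gradually react and lose their positive charge. Could that unfold it? A 500-fold excess sounds severe, but it means 0.5 mM reagent, or roughly five or six linkers per lysine, with hydrolysis consuming part of the supply. These are ordinary conditions, and trastuzumab's disulfide-stabilised domains are far below their melting temperatures at 25°C. Widespread unfolding seems unlikely. Links may capture brief approaches between the arms, but such proximities are part of its solution behaviour, and we are not claiming a single rigid structure or measuring how often each shape occurs.

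On the blue native gel, Coomassie supplies the negative charge this basic antibody needs to migrate. Modification may shift the main band slightly, but oligomers should remain distinguishable beside the DMSO control. The absence of half-size material cannot prove native folding, since the hinge disulfides would hold even a distorted molecule together. Still, the gel serves its purpose of screening for aggregation and breakage, and we have little reason to suspect hidden damage.

After Tris quenches the reagent, the proximities are recorded covalently, so later unfolding cannot create new links. DSSO survives ordinary reduction and alkylation, deglycosylation comes too late to alter the recorded structure, and stepped-energy fragmentation suits its cleavable spacer. Identical chains make some links impossible to assign to a particular copy, which the plan already accepts.

I would go ahead as planned. The risk of substantial artefacts looks low, and I am fairly confident that the retained links will give useful proximities for comparison with models of this flexible antibody.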